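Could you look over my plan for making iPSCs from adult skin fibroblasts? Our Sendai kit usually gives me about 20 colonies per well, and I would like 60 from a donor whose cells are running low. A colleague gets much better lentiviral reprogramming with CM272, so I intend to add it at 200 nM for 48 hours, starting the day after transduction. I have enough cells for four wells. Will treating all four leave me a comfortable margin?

A quick estimate would promise you over 200 colonies, when you could get none. CM272 roughly triples lentiviral yield without raising transgene expression, but adding it after Sendai can abolish colony formation. The drug switches on interferon response genes in fibroblasts, and Sendai must keep replicating its RNA to supply the reprogramming factors. If the cells suppress the vector, the drug has nothing to assist. All four wells would share that failure, so they provide no margin.

Run all four without CM272. At your usual rate, that gives about 80 colonies, although this donor may differ. Do not switch to pretreatment and washout, which is untested and may leave antiviral genes active when the vector arrives.

If the donor reprograms poorly and you want the drug, change to episomal plasmids and treat after transfection, starting at 200 nM for 48 hours.

The evidence is limited, and interferon is only the probable cause. You can check with expendable fibroblasts by comparing three treated and three vehicle wells for OAS1, MX1, MX2, vector RNA and viability during the first week.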